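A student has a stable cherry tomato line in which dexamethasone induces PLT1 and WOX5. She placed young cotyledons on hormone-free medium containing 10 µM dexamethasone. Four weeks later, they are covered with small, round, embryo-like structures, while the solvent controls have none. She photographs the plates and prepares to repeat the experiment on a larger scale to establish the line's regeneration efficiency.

Question 1. Do these plates show efficient regeneration?

Answer: No. In such tomato lines, this treatment produces abundant globular structures that fail to become cotyledonary embryos. Competition and excessive transgene expression are possible causes, though neither is proven.

Question 2. What should she change?

Answer: She should induce just a small patch. She can drop 10 µl portions of sterile 1.6% alginate into excess 1% calcium chloride, then equilibrate the beads for over an hour in liquid Murashige and Skoog medium (vitamins, 20 g/l sucrose, 0.5 g/l MES, pH 5.8). After a second soak with 10 µM dexamethasone added, a bead goes on each fresh cotyledon's upper face, on plates lacking hormones and inducer. Fewer embryos appear, at about four weeks, but once cotyledonary they can be grown into plants without inducer.

Question 3. How can she tell whether it helped?

Answer: Conversion rates are unmeasured, so she should compare cotyledonary embryos and rooted plants per explant across loaded beads, solvent-only beads and dexamethasone plates. Counting globules would favor the failing treatment.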